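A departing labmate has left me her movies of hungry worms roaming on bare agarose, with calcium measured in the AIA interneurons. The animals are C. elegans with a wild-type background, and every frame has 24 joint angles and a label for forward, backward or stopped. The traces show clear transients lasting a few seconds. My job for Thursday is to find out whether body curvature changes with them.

First I must separate each posture into its rhythmic wave and its turning remainder. Those usually wax and wane in opposition, so one overall curvature number could erase the very change I'm after. A signed average would let dorsal and ventral bends cancel, and a phase test could miss a wave that simply deepens.

I'll run principal component analysis on the pooled angles, turns included. Multiplying the first two components by their scores and adding them gives me the wave in each frame. The measured posture minus that wave is the remainder. For each, I'll total the absolute values over all joints.

Using only stretches labelled forward, I'll average these two amplitudes around the transient peaks, beginning with 1.5-second comparison windows. Weak correlation over a whole movie is no reason to skip this.

There is little evidence on how widely neurons show this pattern, and AIA may show nothing. Before believing an effect, I'll check large remainders for bad tracking and see whether it recurs across worms and disappears when I offset the calcium in time.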